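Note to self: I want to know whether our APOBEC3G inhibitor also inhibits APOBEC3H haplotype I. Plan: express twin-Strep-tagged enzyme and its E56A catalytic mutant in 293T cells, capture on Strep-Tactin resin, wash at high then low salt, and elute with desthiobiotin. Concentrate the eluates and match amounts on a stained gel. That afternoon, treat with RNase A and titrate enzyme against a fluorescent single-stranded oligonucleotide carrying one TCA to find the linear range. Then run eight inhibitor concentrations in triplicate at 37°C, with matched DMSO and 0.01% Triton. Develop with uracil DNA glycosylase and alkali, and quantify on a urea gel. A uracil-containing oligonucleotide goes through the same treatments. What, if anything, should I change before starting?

The band I will quantify is a broken oligonucleotide, which is two steps removed from deamination. Anything that cuts near that cytosine could pass for APOBEC3H, and anything that blocks uracil excision could pass for inhibition.

A nuclease or endogenous deaminase from the 293T cells is my first concern, because haplotype I is unstable and concentrating a poor yield also concentrates contaminants. But those should accompany E56A too, so a blank mutant lane would tie the cleavage to the intended active site. Low yield itself will show on the stained gel and in the titration, before I spend any compound, and working the same afternoon limits decay.

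Bound RNA could hide real activity, but the RNase A step addresses that. Any nuclease introduced with the RNase would again appear in the mutant lanes.

The compound could inhibit the glycosylase, leaving deaminated substrate intact. The uracil oligonucleotide goes through the same treatments, inhibitor included, so incomplete cleavage there would expose this. Compound fluorescence or quenching worries me little, since electrophoresis should separate a small molecule from the DNA and I am measuring the cleaved fraction within each lane. Triton makes inhibition by aggregates less likely, and the DMSO is matched.

That leaves the meaning of a flat curve. Excess enzyme could conceal inhibition by exhausting the substrate, but I am finding the linear range first. A degraded inhibitor stock would also look like selectivity, although nothing here suggests one, and avoiding that only requires picking the right tube.

I will run the plan as written, using an inhibitor stock known to work against APOBEC3G. I am fairly confident it will give an interpretable answer over the concentrations tested, because the plausible ways of faking or hiding cleavage already have controls. The main remaining risk is too little active enzyme, which would cost me a larger preparation without misleading me.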